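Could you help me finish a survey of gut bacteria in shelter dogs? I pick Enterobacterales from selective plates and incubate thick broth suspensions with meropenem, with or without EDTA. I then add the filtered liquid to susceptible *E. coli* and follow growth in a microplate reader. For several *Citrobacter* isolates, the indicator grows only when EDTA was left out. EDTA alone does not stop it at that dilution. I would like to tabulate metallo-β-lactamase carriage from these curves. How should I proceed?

The usual approach counts every EDTA-reversible signal as a metalloenzyme, but your first incubation could produce that pattern without one. Crowded cells with a weak chromosomal serine enzyme can consume meropenem. EDTA plus meropenem may suppress those cells and leave the drug intact. Your indicator control does not test this. The explanation remains tentative, so classify each isolate directly.

First, measure carbapenem and ceftazidime-avibactam MICs at 5 × 10^5 CFU/mL and run carbapenemase PCR. Count resistant isolates with a metallo-β-lactamase gene as confirmed.

Keep all the others as unresolved, and maintain kennel precautions. Genuine IMP-27 producers can have modest carbapenem MICs, negative PCR and ceftazidime-avibactam susceptibility, so discarding that profile could undercount carriage.

Next, put those isolates through the standard disk inactivation test, the mCIM, using imipenem and imipenem-relebactam. Include known serine and metalloenzyme producers for comparison, as there are no validated cutoffs. A zone restored by relebactam points to a serine enzyme.

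Finally, sequence whatever remains unexplained, and tabulate confirmed and unresolved isolates separately.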